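A hasty reader who finds a protein missing from pelleted yeast stress granules concludes that mild heat never gathered it into clusters. Yet the microscope can show its foci. The association probably collapses when cells are broken open, while sturdier marker proteins stay put.

Poor uptake into isolated mitochondria can be misread too. Precipitating a protein from cell extract and unfolding it in urea should ease entry, but can hinder strongly targeted proteins, probably by removing their escorts.

In both, a loss during handling passes for a property of the sample.

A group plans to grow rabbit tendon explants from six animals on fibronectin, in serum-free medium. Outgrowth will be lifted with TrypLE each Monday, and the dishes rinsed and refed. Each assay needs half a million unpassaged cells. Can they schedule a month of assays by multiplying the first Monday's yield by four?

The multiplication assumes that digestion removes only its target, but loosely bound accessories tend to leave as well.

| Case | Treatment | Probable loss | Misreading |
|---|---|---|---|
| Granules | Lysis | Weak association | No recruitment |
| Import | Precipitation and urea | Escorts | Poor targeting |
| Explants | TrypLE | Coating | Spent tissue |

The first yield comes from an undigested surface, so it could greatly overstate the next three and leave assays without cells.

The known case is serum-free heart explant culture, where one short harvest can ruin adhesion, probably by stripping fibronectin, even though cells keep coming. That evidence is limited, and tendon requires a pilot. Granules are protected by fixing beforehand, but a dish is restored afterwards: rinse, apply 10 µg/mL fibronectin for 30 minutes, and refeed after every collection. Divide several animals' tissue by mass between this routine and plain refeeding. Build the schedule on the measured ratio of second to first harvest, and until then count only on the first.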